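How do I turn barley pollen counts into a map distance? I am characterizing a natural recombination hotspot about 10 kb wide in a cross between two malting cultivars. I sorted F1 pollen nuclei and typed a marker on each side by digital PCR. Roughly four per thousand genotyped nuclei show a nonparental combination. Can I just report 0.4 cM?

Run a mixture of both cultivars' pollen alongside the F1 before converting anything. Neither inbred can produce a recombinant between your markers, so such calls reveal the assay's error rate. Across an interval this short, errors could explain much of your count.

With both rates expressed per genotyped nucleus, distance in cM is 100 × (F1 rate − mixture rate). Include uncertainty from both counts, and give only an upper limit if the rates are indistinguishable. Experience varies among labs and may not transfer from rice, so cross-check against barley F2 plants.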